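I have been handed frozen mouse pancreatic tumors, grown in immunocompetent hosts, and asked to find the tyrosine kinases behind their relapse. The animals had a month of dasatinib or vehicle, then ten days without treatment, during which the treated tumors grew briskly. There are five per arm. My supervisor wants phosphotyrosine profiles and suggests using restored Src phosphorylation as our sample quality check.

That check worries me. It assumes that signaling returns once the drug leaves the blood, yet after weeks of dasatinib, phosphorylation can stay low for one to three weeks. Day ten falls inside that window, and brisk growth does not guarantee recovery. I could end up rejecting good samples for showing a real drug effect. I will judge quality from freezing records and peptide yield instead.

I need to preserve any broad decrease, so I will scale channels by their immunoprecipitation supernatant medians, then take log2(treated / mean vehicle) for every site. If Src family kinases fall alongside CDCP1, delta-catenin and DDR1, I will read that as a likely footprint of treatment. It would not tell me what drives growth, and an unremarkable transcriptome would not refute it.

I am extrapolating from thin evidence in xenografts, so I must measure the effect here. With these hosts I especially need to check immune content, along with tumor size and protein abundance. I cannot claim continued direct inhibition without tumor drug levels and timed collections.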